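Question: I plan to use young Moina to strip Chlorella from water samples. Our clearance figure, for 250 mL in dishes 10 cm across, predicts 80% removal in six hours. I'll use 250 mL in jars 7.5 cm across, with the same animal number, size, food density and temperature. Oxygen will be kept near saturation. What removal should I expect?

Best answer: Most people would ask about suffocation, but near-saturated water rules that out. I'd look at the fact that you're carrying a rate from one enclosure to another. A figure that depends on animal activity belongs partly to the place where it was measured, because the animals may move differently elsewhere.

Your water goes from about 3.2 to 5.7 cm deep, and its depth-to-diameter ratio from 0.32 to 0.75. Moina average lower speeds in such water, probably because they climb for longer and pause more. Expect less than 80% removal, and samples greener than you intended.

A taller, narrower vessel lowers clearance at the same volume, however good the oxygen. The easy fix is to keep 10 cm dishes. If you need the jars, run both shapes together, each with six grazed vessels and six without animals. Calculate clearance as V × ln(Cc/Cg)/(Nt), from volume, final control and grazed densities, animal number and time. Then set your treatment time from the jars' own value.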